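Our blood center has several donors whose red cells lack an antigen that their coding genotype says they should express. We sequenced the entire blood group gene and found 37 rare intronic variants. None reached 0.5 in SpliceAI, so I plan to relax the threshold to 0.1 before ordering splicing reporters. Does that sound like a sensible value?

Add a selection based on branchpoint position, with no SpliceAI threshold at all. A variant that disables a branchpoint can score zero, so even 0.1 may lose it. Intersect your variants with experimental and predicted human branchpoint maps, keeping substitutions and deletions that affect a branchpoint or the two bases upstream. Favor introns with only one branchpoint. Also flag any new acceptor dinucleotide between the branchpoint and the natural acceptor. Set aside reporters for both groups beside your best SpliceAI candidates, and keep the rankings separate. Many will splice normally, so each needs testing.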